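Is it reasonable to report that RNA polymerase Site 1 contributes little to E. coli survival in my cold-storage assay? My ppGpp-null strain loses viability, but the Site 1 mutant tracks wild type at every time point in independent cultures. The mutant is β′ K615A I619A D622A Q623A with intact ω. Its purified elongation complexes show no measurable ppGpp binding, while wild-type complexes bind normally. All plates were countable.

A binding-site mutant reveals a site's full contribution only if it disables that site. This is a concern with the traditional β′ R362A R417A K615A ωΔ2–5 allele, which preserves most guanine contacts and can badly understate Site 1's role after DNA damage. Your substitutions remove base recognition, and you have confirmed loss of binding in the elongation complex. The ordinary reading therefore holds. Report the survival curves with their uncertainty, and conclude that Site 1 is largely dispensable under your storage conditions.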